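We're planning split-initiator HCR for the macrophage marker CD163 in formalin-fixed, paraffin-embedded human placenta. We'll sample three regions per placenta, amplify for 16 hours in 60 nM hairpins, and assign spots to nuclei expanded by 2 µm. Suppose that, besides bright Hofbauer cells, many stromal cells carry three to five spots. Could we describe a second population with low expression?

Your claim would rest on faint signals, gathered after lengthy contact with an abundant amplifying reagent. Such reagents can leave a background of their own, probably because the excess adheres or sets itself off. Strong positives hardly change, but blanks begin to resemble weak positives.

A few hairpin-derived spots would make no difference to a Hofbauer cell, yet they would turn a fibroblast into exactly the cell you describe. From that result alone, you couldn't tell a new population from a product of the staining.

I would optimize the hairpin concentration rather than rely on time alone, since a briefer reaction also fades real spots. Using 6 nM overnight reportedly lessens nonspecific amplification and still supports classification by counts, although the size of the benefit hasn't been measured. Stain consecutive sections at 6, 20 and 60 nM per hairpin, with a no-probe control for each, and omit hairpins from another to identify autofluorescence. Work at the lowest concentration that preserves Hofbauer cell detection, and pursue the weak population only if its counts clearly exceed those of the matching no-probe section.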